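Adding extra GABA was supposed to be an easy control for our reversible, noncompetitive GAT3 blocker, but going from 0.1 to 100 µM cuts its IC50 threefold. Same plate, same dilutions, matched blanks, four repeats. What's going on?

The likeliest explanation is that your blocker prefers a transporter state that GABA makes more abundant. At 0.1 µM, well below Km, GAT3 mostly waits facing outward. At 100 µM it is largely occupied and cycling, so it accumulates ahead of its slowest step, possibly facing inward, though uptake alone can't identify the state. A blocker favoring that state gains potency, giving mixed inhibition with an uncompetitive component. Only pure noncompetitive inhibition predicts an unchanged IC50, and a falling Vmax with an apparently constant Km doesn't establish that, because Km is hard to measure well when uptake is inhibited.

I'd consider three possibilities, in this order:

1. The state preference is real. As a cross-check, run GABA saturation curves, roughly 0.3 to 300 µM, with vehicle and three or four blocker concentrations around the IC50. Fit globally to a mixed model, where alpha below one supports this explanation. Your shift suggests roughly 0.3 if Km is around 10 µM, whereas purely uncompetitive inhibition would give a far larger shift. With Vmax halved, Km should then fall by only about a third. If your confidence intervals include both that and no change, these curves can't distinguish the mechanisms.
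2. Uptake is outside its initial linear phase. Depletion or an approaching plateau at low GABA can mask inhibition and inflate that IC50, while prolonged uptake at high GABA can alter ion gradients. Check time courses at both concentrations, and shorten the incubation or use fewer cells to keep consumption below 10%.
3. The two concentrations sample different uptake routes, or the high-GABA signal is too small to fit well. Matched blanks make this less likely, but check that both curves reach the same floor with similar slopes. If they don't, compare parental cells and add more tracer if you're using radiolabel.

The quickest discriminator is to repeat the IC50 at 0.1, 10 and 100 µM GABA with your usual uptake time and half that time, keeping preincubation fixed here and in the saturation curves. A graded shift that persists under linear conditions points to mechanism, even if Km looks unchanged. If it remains ambiguous, measuring GABA-evoked transporter currents gives an independent test.

Your control still did its job, because extra GABA failed to overcome the block, which argues against simple competition. Just report the GABA concentration alongside each IC50, and call the inhibition mixed if the shift holds.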